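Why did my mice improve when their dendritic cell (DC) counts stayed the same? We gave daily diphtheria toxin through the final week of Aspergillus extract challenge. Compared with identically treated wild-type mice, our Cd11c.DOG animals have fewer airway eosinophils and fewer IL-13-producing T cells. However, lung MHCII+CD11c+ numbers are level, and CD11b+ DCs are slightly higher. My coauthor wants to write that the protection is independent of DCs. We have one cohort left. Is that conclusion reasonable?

Those counts cannot support it. Several days of CD11c-directed depletion in allergic lung can push CD64+ inflammatory DCs above control levels, filling both of your gates even though conventional DCs have been lost. Allergic responses can still decline. The evidence covers only a narrow set of conditions, so test this in your remaining cohort.

Add XCR1, Mgl2, CD26 and CD64 to the stain. Identify macrophages with several markers so that CD64+ DCs stay in the analysis. Using inflamed controls to place the gates, count XCR1+ cDC1s, CD11b+ CD26-high Mgl2+ cDC2s and CD11b+ CD26-low CD64+ inflammatory DCs.

Judge efficacy on the first two populations, using 1 − (mean Cd11c.DOG count / mean control count). Then compare the number of conventional cells lost with the number of inflammatory cells gained. A rough match explains the level total. Plasmacytoid DCs and alveolar macrophages should also fall.

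If you see that pattern, write that protection accompanied altered DC composition and fewer alveolar macrophages. Use Mgl2-DTR or Batf3-deficient mice to ask which subset matters.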